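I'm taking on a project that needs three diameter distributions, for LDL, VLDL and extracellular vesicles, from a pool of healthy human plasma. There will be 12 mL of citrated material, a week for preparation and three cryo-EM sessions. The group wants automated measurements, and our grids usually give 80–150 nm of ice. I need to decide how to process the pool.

One preparation for everything would be convenient, and LDL is so plentiful that it sounds like the easy part. But I'd be looking for objects of quite different sizes through a thickness of concentrated solution. Everything in that thickness lands in the same picture. The clutter can break up a small outline while leaving a large one readable, so the measured population is selected by size.

Here the clutter is plasma protein, with roughly fourteen albumins across each LDL in 100 nm of undiluted sample. I'd miss an unknown fraction of LDL, and my sizes would run high. Software would be working from the same obscured images.

Could I wash the protein away on a 100 kDa filter? No, it holds back immunoglobulins and fibrinogen, and albumin leaves only partly. Fourfold dilution and close to an hour of spinning with fresh buffer still leave the grain. The best I could expect is discernible VLDL, a small vesicle now and then, and LDL that I could only call putative.

I'll divide the pool, then. One portion goes through a 35 nm size exclusion column for clean VLDL and vesicle images. Because that depletes LDL, the second portion goes to a density ultracentrifugation pilot for LDL alone, with NMR sizing as the fallback. I'll check the automated picks against hand-annotated images from each preparation.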